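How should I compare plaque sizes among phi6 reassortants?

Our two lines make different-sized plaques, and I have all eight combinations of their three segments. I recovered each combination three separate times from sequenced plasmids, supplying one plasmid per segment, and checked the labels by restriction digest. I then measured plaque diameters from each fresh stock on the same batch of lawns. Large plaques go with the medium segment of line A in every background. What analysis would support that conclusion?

Most people would start with a factorial analysis of variance, and that is the right choice here. Calculate a mean diameter for each independently recovered stock, then use the parental origins of the three segments as factors. Check the residuals and interactions, and report the medium segment's effect with a confidence interval. Use stocks as your replicates, since plaques from one stock share a history.

Digest labels deserve more suspicion when reassortants come from coinfection followed by limiting dilution. Both versions of every segment are then available, several particles can found one culture, and a digest may show just one version. Such stocks need sequencing and another purification before a trait is pinned on a segment.

You supplied a single sequenced plasmid for each segment, so the other parent's version was never in the culture to be carried along. A chance mutation during recovery is also a poor explanation for a pattern that repeats across separate recoveries and every background. Run the analysis, plot the stock means by genotype, and attribute the size difference to the medium segment if the estimate supports it.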